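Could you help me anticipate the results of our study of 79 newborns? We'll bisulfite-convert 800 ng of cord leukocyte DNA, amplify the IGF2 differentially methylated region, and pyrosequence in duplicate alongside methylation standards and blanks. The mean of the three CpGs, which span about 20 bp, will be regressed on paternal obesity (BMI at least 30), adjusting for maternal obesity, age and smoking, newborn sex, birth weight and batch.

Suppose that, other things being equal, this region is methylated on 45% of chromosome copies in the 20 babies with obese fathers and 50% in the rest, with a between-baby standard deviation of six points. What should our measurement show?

Pyrosequencing reports the proportion of C to T at each CpG in the amplified, converted DNA, which estimates the fraction of chromosome copies protected by methylation. At an imprinted region, one methylated parental copy gives a value near 50%. An input of 800 ng contains roughly 240,000 copies, so even heavy losses during conversion leave ample template.

Averaging could hide an effect if the three sites behaved differently. A five-point fall confined to one site would appear as only 1.7 points, and opposing shifts could cancel. However, CpGs within 20 bp in an imprinted region usually share their methylation state, and the supposed difference applies to the region as a whole. Their mean should therefore preserve it while reducing measurement noise.

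Unconverted cytosine gives the same signal as methylated cytosine, and preferential amplification can also alter the ratio. Yet 1% conversion failure would add only about half a point to both groups, leaving their difference almost intact. Amplification bias severe enough to flatten the contrast would be evident in the standards. Leukocyte composition is another possible source of variation, but imprinted methylation is broadly similar across blood lineages. Even a ten-point change in the share of a cell type that differed by ten methylation points would move the result by just one point.

With no true association, both groups would have similar means, and their difference would scatter around zero with a standard error of 6 × √(1/20 + 1/59), or about 1.55 points. Chance gaps would seldom exceed three points.

The measurement should therefore show about 45% methylation in babies of obese fathers and 50% in the rest, with considerable individual overlap. The paternal obesity coefficient should be near −5 points, with a 95% confidence interval of roughly −8 to −2, somewhat wider if paternal obesity correlates with the covariates. The chance of reaching conventional significance is roughly 80 to 90%.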